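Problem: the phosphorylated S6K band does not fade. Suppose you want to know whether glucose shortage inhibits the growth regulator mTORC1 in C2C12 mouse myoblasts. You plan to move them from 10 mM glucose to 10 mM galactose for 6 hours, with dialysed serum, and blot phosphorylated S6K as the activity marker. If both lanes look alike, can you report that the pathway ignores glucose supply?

Not yet. In lipopolysaccharide-activated mouse dendritic cells grown from marrow with GM-CSF, low glucose activates the energy sensor AMPK and silences mTORC1, whereas galactose does neither. Should myoblasts share this behaviour, your design would hide their response.

Compare 10 mM glucose, 10 mM galactose and no sugar at 6 hours. Blot phosphorylated S6K and the AMPK target phosphorylated acetyl-CoA carboxylase. Check viability, and include 20 nM rapamycin to define mTORC1 inhibition.

If neither treatment lowers S6K phosphorylation, look for leftover glucose. If both lower it equally, keep galactose. If they disagree, titrate glucose alone.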